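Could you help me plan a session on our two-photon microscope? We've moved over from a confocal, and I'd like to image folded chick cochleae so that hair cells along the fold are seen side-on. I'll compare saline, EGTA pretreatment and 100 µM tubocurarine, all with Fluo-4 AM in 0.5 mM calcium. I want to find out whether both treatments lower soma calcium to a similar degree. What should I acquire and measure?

Take your soma readings between the middle of each cell and its base, and leave the apical half out. Two-photon excitation doesn't change where the dye goes. Just below the cuticular plate, it apparently collects in organelles and goes on fluorescing whether or not transduction is working. That constant signal would make both treatments look weak and shrink any difference between them. For a trapped fraction f and cytosolic ratio r, you would read f + (1 − f)r.

At the bench, load for 15 minutes at room temperature, which limits this accumulation but won't abolish it. At the microscope, collect full stacks even at the fold, because a tilted cell's base can leave the plane. Set the power separately for bundles and somata to avoid saturation, and keep each setting fixed across groups.

Next, reslice along each cell's own axis. Graph brightness from bundle to base for a handful of cells in all three conditions, and mark the depth of the punctate zone. Set the region's upper border at half the soma's height and its lower border just within the basal pole. Should puncta cross that border, move it down by a common rule. Give bundles their own regions.

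Folding can injure cells, so discard those with splayed bundles and those that are intensely bright and extruding. Decide by shape, as a faint bundle could reflect either injury or treatment. Then normalize to the matched saline mean, using integrated density for equal regions and mean intensity for unequal ones.

Both treatments should remove roughly half the basal fluorescence, with tubocurarine perhaps removing a little more. Cells vary considerably, so be cautious about small differences, and report fluorescence ratios without converting them to concentrations. If the bundles fade while the somata hold steady, recheck your regions for puncta. The organelle explanation is an inference, so redo the profiles whenever you change dye or loading.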